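Two antibodies light up the same region of a blot, so you conclude that it's all activated gasdermin D, the cell-death protein. You may be wrong. Macrophage-like cells infected with mycobacteria can make two similarly sized fragments. Both antibodies see both, yet only one matches the form that makes pores.

People producing antibody Fab fragments can be equally deceived. Some heavy chains partner each other instead of a light chain, giving a useless dimer that looks right on a gel, so purity is overstated. Neither test responds to the difference that matters.

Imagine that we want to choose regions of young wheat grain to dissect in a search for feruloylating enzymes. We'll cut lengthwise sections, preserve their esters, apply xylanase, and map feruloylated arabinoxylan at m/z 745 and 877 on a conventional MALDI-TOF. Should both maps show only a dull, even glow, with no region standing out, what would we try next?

Ask what else could glow there, because a detector that sorts by one property pools everything alike in that property. Young wheat arabinoxylan is laden with acetyl groups, and acetylated fragments at 743 and 875 put their M+2 isotopes over the much weaker feruloylated peaks. These isotopes pass for product as the dimer does, and our two maps agree as the antibodies do, by sharing an error. Real hot spots could be lost beneath them, and collecting more signal would amplify both contributions.

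Next, then, we add acetylxylan esterase to the xylanase. A CE6 enzyme is a good start, provided that it spares a feruloylated standard. Alkali won't do, because it removes ferulate as well. Incubate for three hours at 40 °C in saturated humidity, verify that 743 and 875 are gone, and choose regions from the remaining ferulate signal, relative to the nonferuloylated fragments.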